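A mass spectrometrist would assume that dissolving tissue with collagenase erases the collagen signal, since routine searches miss the resulting fragments. Yet collagen IV remains prominent in digested basement membranes, probably because its resistant ends supply easily detected peptides.

I also read that some alkaline extracts of tuberculosis cultures sequence well after clean-up, although alkali separates DNA strands and library preparation needs them paired. The reason is unknown. In both cases, enough signal outlives a step expected to erase it.

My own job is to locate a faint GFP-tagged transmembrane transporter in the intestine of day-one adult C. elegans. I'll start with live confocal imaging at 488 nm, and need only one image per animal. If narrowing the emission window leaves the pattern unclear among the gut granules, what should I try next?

I'm confining myself to gentle handling, though only the label must last, and that habit underrates what harsh processing leaves behind. My transporter could be the counterpart of those collagen ends, so ruling out heat might cost me its location.

For unexplained reasons, brief 95°C fixation nearly eliminates gut autofluorescence at 488 and 561 nm, and membrane-anchored reporters generally persist, unlike soluble ones. I'll add about 1 ml of preheated water to rinsed worms without levamisole, cool promptly, and pilot a few seconds to a minute, keeping the shortest exposure that clears the granules. I'll check pattern and brightness in granule-free regions against live siblings, with untagged controls. Heat rounds the lumen, so I'll judge its shape live.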